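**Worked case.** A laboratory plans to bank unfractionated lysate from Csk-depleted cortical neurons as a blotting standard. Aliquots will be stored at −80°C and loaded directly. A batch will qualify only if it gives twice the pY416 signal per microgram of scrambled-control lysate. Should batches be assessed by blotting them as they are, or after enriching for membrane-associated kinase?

A lysate merges compartments, and a total can conceal what happens in its parts. Seedlings moved onto fluridone, for example, branch more on old root and less on new root, so overall counts may hardly shift. Likewise, Csk loss can activate kinases near the neuronal membrane with little change in lysate pY416, probably because unaffected kinase dilutes the rise. Detecting that response calls for surface biotinylation, SDS-free lysis and comparison of pull-down with input.

Dilution misleads, however, only when the total is used to judge a part. Here the unfractionated lysate is itself the product, and a weak batch is unsuitable however active its membrane pool. Blot equal, unsaturated loads of knockdown and control lysate directly, and apply the twofold rule.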